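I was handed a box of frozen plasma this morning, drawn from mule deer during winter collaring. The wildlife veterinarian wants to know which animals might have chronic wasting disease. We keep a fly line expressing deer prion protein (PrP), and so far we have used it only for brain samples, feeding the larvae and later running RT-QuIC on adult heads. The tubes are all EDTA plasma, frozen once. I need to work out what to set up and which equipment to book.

Above all, I must score climbing and survival. Infected brain gives both sick flies and seeding, but infected blood can make flies decline and die early while their heads stay RT-QuIC negative. Whether blood prions are too scarce or propagate differently, our brain routine could miss every infected deer.

Each sample goes to PrP flies and to non-PrP flies with the same driver, so I can recognise ordinary toxicity. I need buffer, uninfected plasma and plasma from a confirmed case, with both plasmas in EDTA and stored like mine. Spiking with brain won't do, since that only shows I can detect brain prions.

I'll dilute plasma 1:100 in buffered saline, add 250 microlitres to food holding third-instar larvae, and move emerging adults to clean food at 25 °C. For each treatment, I'll repeatedly test three vials of 15 age-matched, mated females, counting flies in fixed top and bottom zones a fixed time after tapping down. With N flies, the index is (N + top − bottom)/(2N). Regressing it on age gives one slope per vial. I'll log deaths three times weekly for a log-rank comparison with uninfected plasma.

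A significantly steeper decline than with uninfected plasma, in PrP flies only, is presumptively positive, and earlier death supports it. Negative fly RT-QuIC changes nothing. No effect in either genotype means "not detected". I'll repeat if controls fail, climbing and survival conflict, or both genotypes suffer.

For positives, I'll feed head homogenate from 40-day-old flies to fresh PrP larvae. The defect should transfer from PrP flies but not from non-PrP flies, which checks for leftover inoculum.

The evidence rests on few donors, field accuracy is unknown, and early infections give weaker effects. I'll therefore fix the minimum slope difference and follow-up period using known donors, then check them on a separate blinded panel. The toxicity isn't formally proved to be prions, so the veterinarian must confirm positives independently in the deer.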